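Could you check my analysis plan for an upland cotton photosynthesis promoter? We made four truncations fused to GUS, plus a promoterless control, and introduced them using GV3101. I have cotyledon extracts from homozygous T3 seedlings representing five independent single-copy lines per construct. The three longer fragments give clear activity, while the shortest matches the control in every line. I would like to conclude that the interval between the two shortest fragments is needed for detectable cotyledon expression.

Your reading is reasonable, and the ordinary comparison among lines is the right analysis.

Strain choice matters when cotton cotyledons are assayed a few days after inoculation. The signal then depends on how much DNA the bacteria deliver, and GV3101 may give roughly a tenth as much activity as LBA4404. Infection can also activate wound-responsive promoters. Your T3 seedlings inherited the reporter in every cell and are generations removed from inoculation, so neither effect applies. You have no reason to remake the lines.

1. Confirm that the seedlings were grown together and harvested at the same age and time of day, since light and development affect photosynthesis promoters.

2. Convert fluorescence to 4-MU using a standard curve. Check that product accumulated linearly with time, and express each rate per minute per milligram of protein.

3. Average the technical readings for each seedling, then average the seedlings within each line. Your sample size is five per construct, because siblings share an insertion site.

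4. Subtract the mean activity of the promoterless lines and plot every line separately. This shows whether one unusual insertion is driving a construct's average.

5. Compare constructs using the line means, with an analysis of variance suited to their spread and a correction for multiple comparisons. Give a confidence interval for the difference between the shortest fragment and the control, so readers can see how much activity could have gone undetected.

6. Verify that the shortest construct is intact in its lines, if you have not already done so during genotyping.

If these checks hold, report that removing the interval reduces cotyledon expression to background in this truncation series. Agreement across five independent insertions makes a position effect unlikely. To learn whether the interval is also sufficient, test it upstream of a minimal promoter.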